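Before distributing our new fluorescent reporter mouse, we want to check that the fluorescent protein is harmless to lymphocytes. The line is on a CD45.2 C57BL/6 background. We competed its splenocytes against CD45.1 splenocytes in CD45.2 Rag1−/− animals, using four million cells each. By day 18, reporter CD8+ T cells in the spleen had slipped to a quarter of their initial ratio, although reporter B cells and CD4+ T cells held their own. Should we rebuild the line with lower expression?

A verdict of CD8 toxicity could make you discard a perfectly good mouse. Cells with no reporter at all can lose this contest, because wild-type CD45.1 CD8+ cells can finish two- to tenfold ahead of their CD45.2 counterparts in these recipients. The advantage does not extend to B or CD4+ cells, which makes it look convincingly like selective toxicity. Adding recipients to the same design would only measure the confounded gap more precisely.

First, and most importantly, run two arms together in each experiment. One tests reporter cells, and the other tests cells from reporter-negative CD45.2 littermates. Both face one preparation of CD45.1 cells, with hosts, sex, dose and collection day held constant. Let the variability of your littermate arm guide how many animals you need.

Second, gate each lineage separately before injection and at collection. Give every recipient a score, L = log2[(final CD45.2/CD45.1)/(initial CD45.2/CD45.1)]. Your present CD8+ score is −2, within the range of roughly −1 to −3.3 that background can produce.

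Third, calculate D as the reporter arm's average L minus the littermate arm's average L, and obtain its confidence interval with experiment as a blocking factor. Assuming the two influences multiply, 2^D is the relative recovery attributable to the reporter. A narrow interval around D = 0 argues against rebuilding, whereas one clearly below zero suggests a cost.

Fourth, verify any cost by reversing the markers, or by giving reporter and littermate cells to different hosts. The latter can overlook problems that appear only under competition.

Finally, count recovered cells and assay proliferation and death before saying that the reporter restricts growth.

Knowledge of this bias rests on limited work in the spleen at one time point, and its cause is unknown. Do not assume that CD45.1 hosts or a later harvest would remove it. Keep the littermate arm in any redesign.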